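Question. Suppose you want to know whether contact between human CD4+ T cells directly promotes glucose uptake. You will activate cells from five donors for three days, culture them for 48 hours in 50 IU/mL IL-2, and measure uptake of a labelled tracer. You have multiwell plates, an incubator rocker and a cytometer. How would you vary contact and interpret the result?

Model answer. Any method of keeping cells apart for days also changes their living conditions. Their state may shift, and a readout sensitive to that state then reflects two changes at once.

Rocking is the obvious choice here, but glucose uptake rises with activation. If rocked cells become less activated, contact's direct role will be overstated.

Gentle agitation can lower CD25 and ICAM-1 on preactivated CD4+ cells despite added IL-2, possibly because clusters sustain activation. Results vary between labs, so this needs checking. I would split each donor's cells into identical rocked and static plates at equal volume and density, and measure both markers' intensity at the split and at 48 hours. I would also confirm reduced clustering and preserved viability. If the markers fell, I would report uptake as a combined effect of motion, contact and activation, and test contact separately by blocking LFA-1 in static wells.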